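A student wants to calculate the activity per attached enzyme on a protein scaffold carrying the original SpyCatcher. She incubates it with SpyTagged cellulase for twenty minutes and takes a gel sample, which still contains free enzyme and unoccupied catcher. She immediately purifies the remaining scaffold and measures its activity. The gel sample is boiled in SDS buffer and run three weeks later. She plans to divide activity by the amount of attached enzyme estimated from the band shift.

**Why might her answer be too low?**
Coupling may continue after boiling, possibly through SpyCatcher refolding. Conjugate formed during storage would inflate her denominator.

**Would reboiling help?**
No, because the bond is irreversible. Her gel gives only an upper bound on attachment.

**What should she do?**
She should repeat the experiment, heat the sample in SDS buffer at 95 °C for five minutes, and run it immediately. Evidence for the effect is limited, so she can check storage by comparing fresh and stored aliquots of one incomplete reaction.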